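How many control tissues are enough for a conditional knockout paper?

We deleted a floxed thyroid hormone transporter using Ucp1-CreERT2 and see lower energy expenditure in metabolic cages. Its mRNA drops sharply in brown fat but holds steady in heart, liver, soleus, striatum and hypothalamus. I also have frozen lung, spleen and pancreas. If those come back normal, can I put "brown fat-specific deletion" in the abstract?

Best answer: Three more negatives wouldn't settle it. Your line can recombine in a small fraction of choroid plexus cells, and none of those eight samples tests that structure. Lists of sensible organs tend to skip tiny ones.

Find the sites first by breeding that same driver to Rosa26-tdTomato. Keep age, tamoxifen and housing temperature as in your experiment, and include both Cre-negative mice and carriers given no tamoxifen. Screen organs broadly for fluorescence and section them, preserving the plexus inside the ventricles. Then test each labeled site separately for your recombined allele, because reporter activation doesn't prove your gene was deleted.

The plexus finding rests on little evidence, and the line is still highly selective. However, that tissue handles thyroid hormone, so check whether it expresses your transporter. If it does and you find deletion, confirm the phenotype using an independent driver or local deletion.

If you must submit now, say "reduced in brown fat," list the unchanged tissues, and add: "Sparse reporter recombination has been described in the choroid plexus of this line; we did not assess that site."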